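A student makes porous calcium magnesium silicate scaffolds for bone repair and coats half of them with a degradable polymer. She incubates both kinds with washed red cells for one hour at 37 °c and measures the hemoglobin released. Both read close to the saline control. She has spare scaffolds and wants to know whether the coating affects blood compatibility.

Reactive ceramics keep changing the liquid around them, so scaffolds that look equally harmless at one hour can cause large, very different amounts of lysis by 24 hours.

**1. What can she conclude so far?**

She can write only that "no hemolysis was detected at one hour." Neither safety nor equivalence follows, because damage may not have begun.

**2. What should she measure next?**

She should incubate separate triplicate tubes for 1 and 24 hours, holding scaffold mass, volume and buffer constant. Each time needs its own saline negative, water-lysed positive and cell-free scaffold blanks, since cells age and scaffolds shed particles. After pelleting the cells and respinning the supernatant, she takes A as absorbance at 541 nm minus that at 700 nm, less the matching blank. Hemolysis (%) is 100 × (A_sample − A_negative)/(A_positive − A_negative).

**3. Which reading answers her question?**

She should report both and judge the coating at 24 hours. Evidence for delayed lysis is limited, and closed tubes probably exaggerate it, so a high value calls for follow-up without proving harm in the body.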